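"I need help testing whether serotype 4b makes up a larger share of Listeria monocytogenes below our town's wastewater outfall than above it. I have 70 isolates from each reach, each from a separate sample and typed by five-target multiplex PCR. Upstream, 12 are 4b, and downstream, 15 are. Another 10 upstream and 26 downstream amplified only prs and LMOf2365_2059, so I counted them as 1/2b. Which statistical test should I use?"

Resolve those 36 isolates first, because they could change your answer. Besides 1/2b, 3b and 7, their profile fits two groups found in streams: serotype 4b ST782, which has no LMOf2365_1900, and 1/2a strains with lmo0737 lost and LMOf2365_2059 gained. Any ST782 is missing from your 4b totals, and amplifying again will leave it hidden.

Establish each isolate's serotype through core-genome relatedness to serotyped references, or with both full O and H antiserum panels. Then recount 4b in each reach and compare the corrected proportions with Fisher's exact test.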